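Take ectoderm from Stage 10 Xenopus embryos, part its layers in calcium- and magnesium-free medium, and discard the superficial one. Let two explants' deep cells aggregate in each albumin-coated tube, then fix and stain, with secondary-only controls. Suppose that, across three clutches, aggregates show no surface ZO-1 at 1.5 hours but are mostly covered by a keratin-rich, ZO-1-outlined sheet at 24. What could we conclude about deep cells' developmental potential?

I start with the peel, since whatever superficial cells escape the discard travel into the tube. They could be buried at 1.5 hours, then surface, divide and spread. But roughly a few thousand deep cells make an aggregate whose covering needs hundreds of cells, and a few stragglers dividing perhaps two or three times could supply only patches. Superficial cells are also pigmented and cohere as a sheet, so substantial carryover in three clutches seems unlikely.

Next, cells could be lost to the tube wall or shed, but albumin limits sticking, and loss alone cannot create an epithelium. Among those remaining, some normally intercalate outwards as ciliated cells or ionocytes. They could contribute, although they ordinarily appear scattered among other cells and would poorly explain a broad, keratin-rich sheet.

At staining, surface junctions are accessible at both times, so the early absence is meaningful. The secondary-only controls and the junctional pattern argue against background.

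I would conclude that Stage 10 deep ectoderm cells can generate a new surface epithelium within a day, without their normal superficial layer. This shows competence under these conditions. It does not establish that every deep cell can do so, or that the sheet contains mature goblet cells, which would need specific markers.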